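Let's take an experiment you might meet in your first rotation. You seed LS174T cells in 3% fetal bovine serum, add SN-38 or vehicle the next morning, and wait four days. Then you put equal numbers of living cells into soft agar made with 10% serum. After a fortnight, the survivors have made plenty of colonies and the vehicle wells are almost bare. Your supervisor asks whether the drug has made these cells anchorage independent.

Repeat it with untreated cells grown in 10% serum beside your 3% pair, and ideally with a drug arm in 10% too. Why? Because LS174T can already grow in agar. What needs explaining is your bare control. Five days in low serum can leave capable cells making almost no colonies, and rich agar need not rescue them. That rests on limited, qualitative evidence, so let your two untreated arms test it.

Keep each arm in its assigned serum from seeding, harvest them alike, and plate equal viable numbers in triplicate. Divide colonies by viable cells plated, then take treated minus untreated within each serum level. Please don't quote a fold change over almost nothing.

Now, which wells do you look at first? The untreated ones from full serum. If they grow while viable 3% controls don't, the preculture lowered your baseline. If neither grows, check viability, the gel and your stock. Survivors that beat only the 3% control may simply have kept or regained an old ability. To claim more, you want an increase at both serum levels.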